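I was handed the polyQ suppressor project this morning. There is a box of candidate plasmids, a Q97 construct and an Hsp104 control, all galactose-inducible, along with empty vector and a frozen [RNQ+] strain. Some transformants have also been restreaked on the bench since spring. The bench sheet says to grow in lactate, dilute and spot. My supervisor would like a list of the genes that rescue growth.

Timing worries me most. If I follow the sheet, each candidate starts being made just when Q97 does, and aggregation will be nearly complete in roughly six hours. Even Hsp104 might manage only a few colonies, and I would throw away good genes. An overnight spell in galactose beforehand should let real suppressors form full spots while inactive ones still fail. Presumably Rnq1 seeds dwindle and the protected cells take over.

I won't use the spring strains, which could have lost seeds already. I'll transform everything from the frozen stock together and grow several transformants apiece in selective lactate at 30°C. Half of each culture goes into selective 2% galactose overnight, and half carries on in lactate. Next day I'll bring them to one density and put tenfold dilutions on selective galactose and glucose.

There isn't much evidence behind this, so the controls go first, by both routes. I'll tune the induction until Hsp104 is smooth and vector is still inhibited. I mustn't stretch it into a week of passaging, when Rnq1 can become more soluble without any suppressor.

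My list will rest mostly on the preinduced plates, where I want consistent, even growth beyond the matching vector. Weak glucose spots there could reflect overnight killing, so I won't insist on equal ones. The direct plates will tell me about immediate protection, and I'll tally their lone colonies too. If a gene keeps producing them and vector doesn't, that counts in its favor.

Since the preculture could enrich escapers, each hit gets retransformed and checked for Q97 expression. Then I'll blot Rnq1 from supernatant and pellet. To see whether a gene wears down seeds unaided, I'll express it without Q97 and compare soluble Rnq1 with vector at one and seven days. If it does, I can report that mechanism, though I can't claim it protects cells that remain [RNQ+].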